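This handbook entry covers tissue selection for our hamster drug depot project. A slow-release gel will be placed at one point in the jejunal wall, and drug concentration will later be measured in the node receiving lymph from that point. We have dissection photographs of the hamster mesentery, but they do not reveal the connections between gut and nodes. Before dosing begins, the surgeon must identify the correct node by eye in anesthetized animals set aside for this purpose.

1. Obtain black Chinese calligraphy ink, preferably AMI, and refuse India ink as a replacement. In the mouse gut wall, calligraphy ink stays local and reaches the node within seconds, while India ink and graphite give deposits that do not visibly drain.
2. Leave 2% Evans blue and Chicago blue for general lymphatic display. Their wide spread could lead us to assay the wrong node.
3. Pilot the ink as supplied in hamster ileum, because the tracer ranking is qualitative and limited to mice and one brand per ink. Require a compact spot and a darkened vessel and node within a minute.
4. Expose the planned depot site and its nodes, then start filming, since filling may be almost immediate.
5. Inject 10 µl, the mouse volume, through a horizontal 29G needle with the bevel up. A small subserosal pocket verifies the depth.
6. Track the vessel and photograph its node at one minute, so that records are comparable.
7. Replace the ink first if sound pockets fail to drain, because an unsuitable ink can mimic absent drainage.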